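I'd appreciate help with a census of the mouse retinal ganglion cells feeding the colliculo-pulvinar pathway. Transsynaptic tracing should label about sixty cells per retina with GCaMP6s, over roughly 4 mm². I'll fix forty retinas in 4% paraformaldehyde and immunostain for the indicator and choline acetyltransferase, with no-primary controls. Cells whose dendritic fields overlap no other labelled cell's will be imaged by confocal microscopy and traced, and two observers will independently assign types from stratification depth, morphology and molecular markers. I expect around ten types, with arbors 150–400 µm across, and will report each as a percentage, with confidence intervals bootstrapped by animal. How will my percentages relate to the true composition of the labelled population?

With about 2,400 labelled cells, you might expect accurate percentages. However, large arbors are more likely to touch a neighbour and be excluded, which matters unless labelling is very sparse.

Yours is 15 cells per mm². Assuming random placement and neighbours about 275 µm across, a 150 µm arbor overlaps roughly two others on average, and a 400 µm arbor five or six. Their chances of being isolated are roughly 12% and 0.5%, a difference of over twentyfold.

Your percentages will therefore strongly overstate small types and may miss large ones entirely, and bootstrapping won't correct this. Label much more sparsely, or classify randomly chosen somata regardless of overlap.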